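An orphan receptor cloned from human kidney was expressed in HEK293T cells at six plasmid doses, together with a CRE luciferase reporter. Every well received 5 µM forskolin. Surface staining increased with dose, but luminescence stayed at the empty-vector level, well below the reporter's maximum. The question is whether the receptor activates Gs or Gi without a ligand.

Start from what produces the light. The reporter follows cAMP, whose synthesis Gs raises and Gi lowers. As a rough model at receptor dose d and forskolin concentration f, write:

Fold response = receptor signal / matched vector signal ≈ 1 + d × [S(f) − I(f)].

Here S and I are the stimulatory and inhibitory contributions. A flat titration establishes only that S ≈ I. Both could be large, and adding DNA multiplies both.

There are two ways to break that equality. First, change f, because quiet cyclase favors seeing S and strongly driven cyclase favors seeing I. Repeat the titration at 0, 5 and 50 µM, matching vector wells for cell line, treatment and total DNA. A reversal suggests dual coupling, although evidence for this pattern is limited.

Second, remove each term. Pertussis toxin removes the Gi/o contribution, so a rise above vector at submaximal forskolin reveals S. Gαs/olf knockout removes S, so suppression reveals I, provided forskolin still gives a usable signal. Validate both interventions with known constitutive receptors.

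Only flat results throughout justify reporting neither activity as detectable.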